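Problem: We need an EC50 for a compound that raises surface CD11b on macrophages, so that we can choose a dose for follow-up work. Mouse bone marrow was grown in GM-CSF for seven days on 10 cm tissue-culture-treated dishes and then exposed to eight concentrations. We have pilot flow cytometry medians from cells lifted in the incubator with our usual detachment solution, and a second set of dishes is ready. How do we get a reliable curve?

Likely obstacle: If the solution was Accutase, the pilot medians may be too low. Warm digestion reduces CD11b staining, probably by proteolysis. Cells at different doses need not lose equal signal, so normalizing to vehicle may leave the EC50 distorted.

Remedy: Build the curve from the second set, harvested as follows.

1. Rinse with calcium- and magnesium-free PBS.
2. Add 4 mL of room-temperature Accutase and time ten minutes on the bench. Do not add heat or time, even though many cells will remain attached.
3. Transfer loose cells into cold medium with 10% serum.
4. Gently scrape the rest into cold PBS and pool both fractions.
5. Spin at 300 × g for ten minutes, wash, and stain, including a viability dye.

Check before fitting: Evidence on the size of the loss is limited. Harvest spare vehicle and top-dose dishes with EDTA on ice for 15 minutes, then scrape. In matched live gates, divide Accutase intensity by EDTA intensity. If either ratio falls below one by more than replicate variation, shorten the digestion or use EDTA throughout.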